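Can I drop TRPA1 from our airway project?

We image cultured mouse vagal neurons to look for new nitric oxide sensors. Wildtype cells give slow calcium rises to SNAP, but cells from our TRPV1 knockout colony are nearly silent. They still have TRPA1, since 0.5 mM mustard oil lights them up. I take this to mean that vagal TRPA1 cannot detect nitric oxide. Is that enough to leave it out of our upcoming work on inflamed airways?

**Best answer:** Dropping it now could discard the very channel that carries your slow response. TRPV1 deletion can leave TRPA1 almost unresponsive to SNAP even while a large mustard oil dose activates it. Sensitization can bring part of that response back, which matters for inflamed tissue.

Go back to wildtype neurons and block each channel acutely, using 1 µM BCTC for TRPV1 or 100 µM AP-18 for TRPA1. After three minutes, add SNAP for five. If responses beginning after the first minute yield to AP-18 but mostly withstand effective TRPV1 block, suspect impaired TRPA1 in your knockouts.

Then compare knockout dishes with and without a ten-minute pretreatment of 100 µM forskolin and 50 µM m-3M3FBS. Restored responses should be absent from sensitized double knockouts, with ATP confirming viability.

Treat this as a pilot, and measure how large the responses are as well as how many occur. The effect has limited support, other labs' results are mixed, and vagal cells may differ. It also isn't a rule for weak agonists, since plenty of TRPV1 knockout neurons respond to lidocaine or hemin.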